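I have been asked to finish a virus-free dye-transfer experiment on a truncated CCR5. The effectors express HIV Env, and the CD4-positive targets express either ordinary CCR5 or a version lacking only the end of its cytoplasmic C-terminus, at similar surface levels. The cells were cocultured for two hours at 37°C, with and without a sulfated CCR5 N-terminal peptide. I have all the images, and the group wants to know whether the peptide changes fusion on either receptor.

A hasty report calling these numbers underestimated rescue would misread the construct. That worry applies when soluble peptide replaces a missing N-terminus. Engagement then appears slow and peptide-dependent, so I would keep peptide present throughout a two-hour fusion arrest near 27°C before warming. But this deletion is inside the cell. Both receptors retain their own N-terminus, leaving nothing for the peptide to replace, so the 37°C coculture stands. I will divide fused cells by fused cells plus unfused targets touching an effector, then compare wells with and without peptide for each receptor.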